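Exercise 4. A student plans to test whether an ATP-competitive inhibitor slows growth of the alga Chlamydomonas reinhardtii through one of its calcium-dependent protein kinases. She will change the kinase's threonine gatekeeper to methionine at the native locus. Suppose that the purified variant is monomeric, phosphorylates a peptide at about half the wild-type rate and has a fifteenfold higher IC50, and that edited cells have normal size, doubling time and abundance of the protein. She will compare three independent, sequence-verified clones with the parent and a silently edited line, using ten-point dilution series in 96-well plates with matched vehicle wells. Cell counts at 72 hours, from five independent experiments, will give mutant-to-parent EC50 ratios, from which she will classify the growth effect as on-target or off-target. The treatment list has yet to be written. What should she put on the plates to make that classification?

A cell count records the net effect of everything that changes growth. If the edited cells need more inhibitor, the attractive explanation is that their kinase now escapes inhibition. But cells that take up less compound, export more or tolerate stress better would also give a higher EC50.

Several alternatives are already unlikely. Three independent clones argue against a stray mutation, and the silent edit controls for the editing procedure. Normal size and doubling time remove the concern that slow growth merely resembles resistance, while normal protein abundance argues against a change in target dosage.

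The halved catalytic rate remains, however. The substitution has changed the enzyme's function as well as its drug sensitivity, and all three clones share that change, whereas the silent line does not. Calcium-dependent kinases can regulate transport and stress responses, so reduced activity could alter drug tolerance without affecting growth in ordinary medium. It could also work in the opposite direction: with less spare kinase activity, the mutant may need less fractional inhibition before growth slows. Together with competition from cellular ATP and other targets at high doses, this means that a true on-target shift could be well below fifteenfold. Could the shift disappear altogether? It could if the mutant keeps its normal doubling time by relying more on a related kinase that her compound also inhibits. Resistance at one enzyme would be offset by greater need for the other. Nothing here proves that this happens, but a weakened allele and a conserved ATP site make it a real risk, so absent resistance cannot be scored as off-target action.

She should pick the likeliest backup from kinases expressed alongside hers and test candidate compounds against the purified enzymes. The plates should carry her inhibitor, matched vehicle, a second target inhibitor that the variant resists but that leaves the backup alone, and a selective inhibitor of the backup, with full curves for every line.

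General drug tolerance should move all three curves the same way, whereas compensation should show as extra sensitivity to the backup inhibitor that the sparing compound does not share. She can call the effect on-target if resistance is clear and limited to the target inhibitors, and should otherwise report it as unresolved.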